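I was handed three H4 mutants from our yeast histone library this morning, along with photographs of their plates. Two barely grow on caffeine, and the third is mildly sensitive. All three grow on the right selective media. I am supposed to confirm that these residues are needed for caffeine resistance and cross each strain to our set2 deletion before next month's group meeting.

The natural first move is to sequence the alleles and spot them again beside the library wild type. But that would only tell me that the same tubes behave the same way. Any of them could carry an extra mutation, or have gone diploid and still mate. I would then be dissecting a triploid and blaming set2 for the dead spores.

So I will run flow cytometry first, with known haploids and diploids alongside. Whatever it shows, I need fresh strains. I will transform each marked cassette into a haploid that has one H3-H4 locus replaced by another marker, select the new marker, and screen for loss of the old one. After flanking PCR and sequencing, I can cross in the second locus deletion and then set2. The wild type gets identical treatment.

I will check ploidy again, freeze several independent isolates, and spot them with and without caffeine. The severe mutants might recover, and the mild one might worsen. Until sensitivity recurs and segregates with each allele, my slides will say only that the library strains are sensitive.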